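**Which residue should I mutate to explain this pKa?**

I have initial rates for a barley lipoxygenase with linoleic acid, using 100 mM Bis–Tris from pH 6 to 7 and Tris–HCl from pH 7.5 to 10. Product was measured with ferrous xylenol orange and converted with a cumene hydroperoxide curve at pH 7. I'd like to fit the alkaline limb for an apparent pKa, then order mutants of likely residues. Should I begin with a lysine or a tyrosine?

**Best answer:** Your standards were all at pH 7, while the limb you want to fit lies in Tris up to pH 10. The assay's sensitivity can rise about twofold between pH 8 and 10 in Tris, even though the reagent leaves every well strongly acidic. That would flatten a real decline and shift the fitted pKa, possibly sending you after the wrong residue. A good fit would not expose it.

Hold the order and repeat the profile with a blank and standard series for every buffer and pH, drawn from the stocks used for the reactions and kept at 100 mM. Combine 30 µL with 150 µL of fresh reagent, leave for 15 minutes at room temperature, and record A570. Within each linear range, use [product] = (sample A570 − no-enzyme A570) / matched slope. Then recalculate the rates and refit.

Don't borrow my factor of two as a correction, since support for it is thin and involves only cumene hydroperoxide. Test known linoleic hydroperoxide across your buffers, and shortlist residues if the transition survives.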